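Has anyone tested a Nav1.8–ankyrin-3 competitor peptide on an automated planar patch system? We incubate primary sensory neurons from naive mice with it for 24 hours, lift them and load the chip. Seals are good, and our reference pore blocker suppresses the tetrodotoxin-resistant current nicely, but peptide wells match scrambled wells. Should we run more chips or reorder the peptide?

**Best answer:** Sensitize the neurons first. Breaking this interaction lowers conductance in sensitized or injured cells, while resting cells show no measurable loss, however many chips you run. Pore blockers need no sensitization, so yours cannot validate this assay.

After pretreatment, expose both groups to 250 µM 8-Br-cAMP for 30 minutes at 37°C, timed to finish just before recording. Compare stimulated peptide with stimulated scramble. Supporting evidence is sparse, and the effect may fade during handling, so verify that stimulated scramble exceeds unstimulated scramble on your instrument before blaming the peptide.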